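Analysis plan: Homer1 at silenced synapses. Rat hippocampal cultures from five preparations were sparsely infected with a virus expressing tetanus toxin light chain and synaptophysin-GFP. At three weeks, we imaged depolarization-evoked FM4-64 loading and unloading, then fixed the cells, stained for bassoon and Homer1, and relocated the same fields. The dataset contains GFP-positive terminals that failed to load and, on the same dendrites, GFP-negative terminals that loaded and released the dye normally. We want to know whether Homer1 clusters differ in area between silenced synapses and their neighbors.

**Choice of comparison.** Neighbors make unreliable controls when lack of GFP is the only evidence that they are active. The toxin is an enzyme and can cleave VAMP2 at expression levels that leave the reporter invisible. Silent terminals then enter the control group and shrink the difference, which calls for reporter-positive controls in sister cultures given a reporter-only virus.

Here, every neighbor loaded and released FM4-64 normally, so each is known to recycle vesicles. We will use the ordinary comparison within dendrites, with no additional cultures or correction.

**Steps**

1. Align the live and fixed images. Retain terminals that match a single bassoon punctum and unambiguously contact the dendrite, applying the same rules to both classes.
2. Exclude receiving cells with somatic or dendritic GFP, to reduce the risk of postsynaptic toxin expression.
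3. Keep dendritic segments bearing at least one terminal of each class. Make all selections with the Homer1 channel hidden.
4. Measure Homer1 area with one fixed segmentation rule, blind to GFP and dye signals. Tally contacts with no detectable cluster separately for each class.
5. For each segment, subtract the mean area at active synapses from the mean area at silenced synapses.
6. Average these differences within each cell and then each coverslip, so that heavily sampled cells do not dominate.
7. Fit the coverslip differences with a model that accounts for culture preparation. Report the mean difference, its 95% confidence interval, and the value for each preparation.

**Interpretation.** Both classes share a dendrite and a surrounding network, so a difference would support a local effect of silencing. A narrow interval around zero would argue against a large change in Homer1 area under these conditions. A wide interval would leave the question open and call for more preparations.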